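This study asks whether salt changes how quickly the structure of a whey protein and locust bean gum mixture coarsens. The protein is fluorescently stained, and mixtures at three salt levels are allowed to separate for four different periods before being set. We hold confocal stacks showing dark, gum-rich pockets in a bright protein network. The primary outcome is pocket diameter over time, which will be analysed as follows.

Coarsening can strand protein droplets inside pockets. Distance transforms treat these correctly segmented droplets as walls, so a central speck can halve a diameter and, if droplets form in only one mixture, imitate a salt effect. We will therefore inspect every condition, label connected protein components in 3D, and reassign fully enclosed islands to pocket space in a duplicate mask. We will report mean local thickness from both masks. Because this correction rests on geometry and is otherwise untested, we will check it against manual wall-to-wall widths that ignore droplets.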